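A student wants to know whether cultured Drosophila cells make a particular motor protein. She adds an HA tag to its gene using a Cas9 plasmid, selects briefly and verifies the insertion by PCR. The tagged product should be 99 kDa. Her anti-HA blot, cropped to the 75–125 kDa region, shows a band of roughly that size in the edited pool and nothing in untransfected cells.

**1. Why is this inconclusive?**
Her Cas9 may carry HA and persist, which untransfected cells cannot reveal. In Plasmodium, limited evidence links 3xHA-Cas9 to bands near 168 and 95 kDa. Fly cells may differ.

**2. What should she do?**
She should check the plasmid map. If Cas9 carries HA, she should add cells visibly expressing it without the tagged motor, run a longer gel and image it uncropped.

**3. What would identify the motor?**
Its band must be absent from both controls. Overlapping bands call for a motor-specific antibody or another tag.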